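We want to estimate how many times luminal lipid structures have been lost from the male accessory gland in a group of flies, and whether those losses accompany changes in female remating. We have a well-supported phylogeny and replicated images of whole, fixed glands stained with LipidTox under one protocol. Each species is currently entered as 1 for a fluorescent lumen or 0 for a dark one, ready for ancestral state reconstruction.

A lumen shows stained structures only when it contains them and dye reaches them. Let L equal 1 when structures exist, and let A equal 1 when dye has access, with each otherwise 0. Given working dye and optics, the observed signal is approximately S = L × A.

If S = 1, then L = 1. If S = 0, either factor could be zero. Access through a fixed wall can vary by species, so replicates may all share A = 0, and a bright relative cannot establish A for anyone else. The error therefore creates false zeros, which a reconstruction can turn into losses. To recover L, we must set A to 1 by opening the gland.

1. Identify faint or dark species in intact glands of mature virgin males, using 4% paraformaldehyde for 20 minutes and then 1:50 LipidTox in PBS for an hour. Recode them as "?".
2. Inspect their lumens, preferably also alive, by bright-field and differential interference contrast (DIC). These require no dye access, but cannot identify lipid.
3. Puncture further glands and stain them. This is the step that removes the ambiguity. Verify that contents remain, image near the opening, and puncture a positive species as a handling control. Detergents and solvents could change L itself by extracting lipid.
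4. Test the assumption of a working dye by repeating with 1:100 LysoTracker Deep Red for an hour, remembering that it is not lipid-specific.
5. Assign 1 wherever luminal structures stain for neutral lipid. Assign 0, meaning none detectable, only where exposed contents fail with both dyes and DIC finds no similar structures. Retain "?" for conflicts and unopened negatives, and report each observation.

Now reconstruct the history and test the association with remating, treating "?" as missing data. The frequency of restricted access is too poorly known to supply a correction factor, so any loss that depends on an unopened species remains unsupported.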